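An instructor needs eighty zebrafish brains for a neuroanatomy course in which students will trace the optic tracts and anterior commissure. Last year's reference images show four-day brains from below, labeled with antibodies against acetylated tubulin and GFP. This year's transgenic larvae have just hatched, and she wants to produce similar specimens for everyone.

**1. How are such images obtained?**

Brains are usually dissected from paraformaldehyde-fixed larvae to expose their undersides. Eighty would take nearly seven hours.

**2. What is quicker?**

Fix anesthetized larvae overnight at 4°C in 2% trichloroacetic acid in PBS with 1% Triton X-100. Wash, then digest with 1 mg/mL collagenase in PBS for 10–20 minutes. Rinse when bodies begin disintegrating, and swirl gently to free the brains.

**3. What are the drawbacks?**

Both her labels work, but some antigens and bright-field detail deteriorate. Evidence is only qualitative, so she should check tract continuity in a few brains beforehand.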